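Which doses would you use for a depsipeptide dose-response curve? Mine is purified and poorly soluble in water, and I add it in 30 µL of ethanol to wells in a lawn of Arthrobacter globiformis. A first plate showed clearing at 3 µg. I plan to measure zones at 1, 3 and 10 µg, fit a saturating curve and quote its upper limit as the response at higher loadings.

Measure those higher loadings, because your fitted plateau could predict a large zone where there is none. With peptides like yours, clearing can peak and then be lost within a tenfold increase. Support for this comes from just one system, so see what yours does. Run 0.03, 0.3, 3, 30 and 100 µg, all in 30 µL, then halve and double around the winner. Confirm empty top doses alongside a working dilution from the same vial. Plot every point, quote the lowest active, best and highest active doses, and skip the saturating fit if zones decline.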